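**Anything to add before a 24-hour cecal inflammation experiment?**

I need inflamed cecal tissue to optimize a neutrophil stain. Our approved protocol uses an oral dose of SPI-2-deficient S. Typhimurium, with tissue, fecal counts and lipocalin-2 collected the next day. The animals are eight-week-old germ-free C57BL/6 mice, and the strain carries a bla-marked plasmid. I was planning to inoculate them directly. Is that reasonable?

**Best answer:** Yes, inoculate them directly. The worry with SPI-2 mutants arises in specific-pathogen-free mice given streptomycin, which can be heavily colonized yet hardly inflamed after one day. In those animals, ampicillin pretreatment is more reliable, provided the strain is resistant. That difference depends on the resident microbiota, however, and your mice are germ-free. They have no community for either drug to alter, so an antibiotic would add nothing. Keep your planned dose and endpoint, and confirm inflammation with lipocalin-2 and cecal histology as you normally would.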